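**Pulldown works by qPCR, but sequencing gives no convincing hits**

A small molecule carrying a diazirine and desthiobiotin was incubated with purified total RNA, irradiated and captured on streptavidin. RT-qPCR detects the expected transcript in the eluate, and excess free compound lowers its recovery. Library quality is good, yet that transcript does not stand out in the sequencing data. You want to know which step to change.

**Likely cause:** The tag was present during irradiation. Desthiobiotin or its linker appears to bind RNA weakly, and crosslinking fixes those contacts, burying the target in background. Competition can still succeed because it tests only the target's specific binding.

**Remedy:** Change when the tag goes on.

1. Replace desthiobiotin with a small terminal alkyne, and make a matching diazirine-alkyne without the ligand.
2. Incubate each with 5–10 µg of refolded RNA for 30 minutes. Irradiate at 365 nm for 15 minutes and ethanol-precipitate.
3. Click with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for one hour at 37 °C. Precipitate, denature and capture.
4. Sequence triplicates, testing the probe against the ligand-free control.

Expect to lose about half the material. Accept this, because detection depends on the target's recovery relative to other RNAs.

**Confirmation:** Evidence for this cause is limited to one ligand–riboswitch pair. Check your system by measuring two unrelated transcripts alongside the target with both designs. The alkyne should improve the ratio of target to unrelated recovery.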